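A bottle labelled "arginine-rich histone" is traditionally taken to hold histone H3. The label describes only amino acid content, however, and the powder can consist mostly of related proteins that purify with it. If a tenth were H3, weighing would overstate the dose tenfold. In general, the smaller a component's share of a total, the worse the error of equating the two.

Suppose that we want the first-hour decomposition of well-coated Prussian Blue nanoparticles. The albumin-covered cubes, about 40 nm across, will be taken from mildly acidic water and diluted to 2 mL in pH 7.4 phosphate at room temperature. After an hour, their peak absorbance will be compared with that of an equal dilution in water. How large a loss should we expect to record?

The absorbance deficit is our bottle of powder, and decomposition is the ingredient on the label. Mixed in with it is any effect of putting the particles in a different liquid. Since well-coated particles decompose by less than a fifth in a whole day, an hour's damage is a minor ingredient. Expect an apparent loss of a little over 20%, wrongly suggesting an early burst of destruction.

That size comes from the pigment's own chemistry. At pH 7.4, its peak slides from about 706 to 685 nm and drops by roughly a fifth within seconds. Acid restores it, because the particles have not decomposed. Whereas the histone user needs a purer reagent, we need only a better starting value. Blank with buffer, dilute the stock into the same buffer, mix, and read at 685 nm within a minute. Set that reading to 100% and compare the one-hour reading with it, keeping wavelength and pH constant.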